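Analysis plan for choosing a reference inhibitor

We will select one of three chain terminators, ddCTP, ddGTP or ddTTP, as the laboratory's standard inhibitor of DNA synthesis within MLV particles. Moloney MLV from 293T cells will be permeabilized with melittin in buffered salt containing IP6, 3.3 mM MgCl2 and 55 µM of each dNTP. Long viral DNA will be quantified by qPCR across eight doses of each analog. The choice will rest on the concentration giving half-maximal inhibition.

All reactions used for the ranking will also contain 6.7 mM pH-matched ATP. Ribonucleotides are not substrates for DNA synthesis, but without them this system yields less DNA and hardly any of about 1.5 kb. We would be comparing inhibitors on a signal that was mostly gone before any was added. CTP at 6.7 mM would serve too, whereas equimolar GTP or UTP would not.

IP6 will be fixed at 40 µM. We will not raise it to rescue weak runs, since it cannot stand in for ATP and strongly inhibits the complete reaction above 160 µM.

Each run will include analog-free reactions and controls lacking dNTPs. We will first confirm that the former clearly exceed the latter. We will then subtract the background, express each yield as a fraction of the analog-free yield, and fit a logistic curve against log dose. Half-maximal concentrations will be reported with confidence intervals across independent virus preparations, together with the reaction composition.

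Is adding ATP certain to work? For this virus in this buffer, it does give full activity, even though the mechanism is unresolved. At other magnesium concentrations, or with dNTPs outside 46–80 µM, there is no such assurance.

Any change of that kind will therefore trigger a preliminary check at 40 µM IP6. We will compare no ribonucleotides, 6.7 mM ATP, and no ribonucleotides with reduced MgCl2, using a no-dNTP control for background. We will omit ATP if yield is already as high without it and well above background, optimize magnesium if lowering it helps equally, and retain ATP if it alone helps.

Under the planned conditions, we will include ATP throughout and adopt the analog with the lowest reproducible half-maximal concentration.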